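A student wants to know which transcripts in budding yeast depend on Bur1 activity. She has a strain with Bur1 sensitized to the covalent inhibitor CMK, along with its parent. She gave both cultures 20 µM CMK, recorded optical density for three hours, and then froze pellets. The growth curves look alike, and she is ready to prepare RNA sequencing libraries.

A hasty analysis would label Bur1-dependent transcripts as unaffected, because these pellets probably contain recovering cells.

**1. Why might three hours be too late?**

In liquid, substrate phosphorylation starts returning within about one cell cycle, possibly because cells make new kinase while free drug is lost. The growth curves can mostly reflect that recovery too.

**2. How should she establish that the strain responds?**

She should spot threefold dilutions of both strains, matched for density, on YPD agar with 10 µM CMK or 0.1% DMSO. Agar can sustain inhibition for days. After two to three days at 30°C, only the sensitized strain on CMK should grow poorly relative to its DMSO control.

**3. When should she collect RNA?**

She should harvest about 15 minutes after dosing and confirm reduced Rpb1 linker phosphorylation by immunoblot. For later samples, she can try redosing both strains every 20–30 minutes. Results differ among labs and support for redosing is qualitative, so she should blot at every harvest time before sequencing.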